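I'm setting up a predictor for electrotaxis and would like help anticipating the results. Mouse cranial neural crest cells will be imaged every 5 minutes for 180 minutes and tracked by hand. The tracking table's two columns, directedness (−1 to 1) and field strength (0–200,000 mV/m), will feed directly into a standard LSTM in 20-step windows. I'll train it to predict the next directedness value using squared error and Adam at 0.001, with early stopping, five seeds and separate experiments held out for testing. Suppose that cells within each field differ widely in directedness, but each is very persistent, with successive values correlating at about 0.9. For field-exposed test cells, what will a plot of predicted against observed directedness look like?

With successive values correlating at 0.9, a network need only roughly copy its last input to put points along the diagonal. But I need to check whether this one can see that input beside a field value as large as 200,000.

Typical initial weights are roughly 0.1, so directedness contributes about 0.1 to each gate, while a field of 50,000 contributes about 5,000. Sigmoid and tanh are essentially flat beyond magnitudes of five to ten. For exposed cells, virtually every gate and candidate state will be pinned at a limit set by the sign of its field weight. Changing directedness then changes nothing, and different nonzero fields give almost the same hidden state.

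Could training rescue it? Adam compensates for small gradients, but these will be numerically zero. Zero-field cells avoid saturation and may be predicted well, yet they provide no gradient to the field weights. An occasional weight starting very near zero might leave a gate responsive, but I wouldn't expect that to restore tracking. The output layer can still learn, and under squared error its best constant prediction is the mean.

I therefore expect a nearly horizontal band, with observed directedness spread widely and predictions stuck near the pooled mean of the exposed training cells, perhaps with small offsets between fields or seeds. Dividing field strength by 200,000 before training should restore a diagonal cloud with a correlation around 0.9, which I would compare against simply repeating the last value.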